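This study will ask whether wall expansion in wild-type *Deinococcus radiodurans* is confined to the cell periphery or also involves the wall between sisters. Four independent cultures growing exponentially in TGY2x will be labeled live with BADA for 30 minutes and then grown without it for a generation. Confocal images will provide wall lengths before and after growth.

**Rationale.** All growth measurements will use BADA together with Nile Red. This pulse labels the outer wall but can leave septa dark, and both the labeled and the dark wall subsequently expand. Measuring only green could merge sisters and wrongly assign all growth to the periphery. Poor access, incorporation or retention might explain the dark septa, but the counterstain is useful whichever applies.

**Labeling.** Cells will be agitated at 30 °C with 31 µM BADA for 15 minutes. We will then add 15 µM Nile Red, continue for 15 minutes and rinse in medium. A portion given only Nile Red will be used to choose settings at which that dye produces no green septa.

**Imaging.** One aliquot will be imaged immediately. The culture will return to the incubator for about 130 minutes, after which a fresh aliquot will be imaged. We will avoid following the same cells, as two-laser time-lapse imaging can halt growth. Each channel will be inspected separately so that the noisier red signal is not overlooked.

**Selection.** At both times we will measure newly separated pairs, defined as elliptical, with no notch at the junction and no new septa. Initial pairs must also have entirely green outlines and red-only septa.

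**Measurement.** We will fit ellipses to the membranes and record green and red-only lengths, excluding septa built during the chase. For each culture and each class of wall, expansion will be the mean final length minus the mean initial length. This is a workable approach, although it has not been shown to outperform others.

**Interpretation.** Red staining locates a boundary and is not itself evidence of wall synthesis. We will report longer green stretches as expansion of labeled outer wall, and longer red-only stretches as expansion of septal wall, either before or after it became outer wall.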